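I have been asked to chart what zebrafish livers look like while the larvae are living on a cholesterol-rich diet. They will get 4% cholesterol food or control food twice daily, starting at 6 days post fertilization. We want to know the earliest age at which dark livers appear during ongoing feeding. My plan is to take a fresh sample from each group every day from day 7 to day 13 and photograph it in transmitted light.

The share of cholesterol-fed larvae with dark livers depends on the schedule by which they are scored. After about a week on this diet, nearly all are dark following 48 hours without food, whereas a day earlier around a quarter to a third look clear. If my job were to find as many dark livers as possible at the end, I would fast them for two days.

My question, though, is about appearance during ongoing feeding. A clear liver in a feeding ten-day-old is a correct observation of exactly that. Fasting each sample would interrupt the diet and make the larvae two days older, so the picture would no longer belong to the point I wanted to plot.

I need consistent handling, with the same interval after the morning meal, unchanged exposure and white balance, and coded files. I will express liver gray value relative to adjacent muscle and compare it with controls of the same age. I am going ahead with daily imaging of fed larvae.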